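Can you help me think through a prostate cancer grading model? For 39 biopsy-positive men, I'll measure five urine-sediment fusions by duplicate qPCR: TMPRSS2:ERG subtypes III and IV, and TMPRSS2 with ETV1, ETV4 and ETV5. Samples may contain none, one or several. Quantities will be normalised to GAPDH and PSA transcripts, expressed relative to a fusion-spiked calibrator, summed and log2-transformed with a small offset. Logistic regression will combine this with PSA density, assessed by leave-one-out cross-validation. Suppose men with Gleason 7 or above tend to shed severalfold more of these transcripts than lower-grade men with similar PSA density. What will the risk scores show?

A severalfold difference becomes a useful shift on your scale: fourfold, for example, is two log2 units. Because it occurs among men with similar PSA density, the fusion sum carries information that density lacks, and the regression should give it a positive coefficient. Summing lets whichever fusions a man has contribute, while normalisation reduces differences in sample yield.

Could men with no detectable fusion erase the trend? They will sit together at the offset value and be ranked by PSA density alone, so some high-grade cancers will score low. That creates overlap, but your supposed difference across the groups still pushes their scores apart. Two predictors are reasonable for 39 men if both grade groups are well represented, although the leave-one-out performance estimate will be imprecise.

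The risk scores should therefore run higher, on average, in men with Gleason 7 or above. At a given PSA density, predicted risk will rise with fusion output, giving useful but incomplete separation from the lower-grade men.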